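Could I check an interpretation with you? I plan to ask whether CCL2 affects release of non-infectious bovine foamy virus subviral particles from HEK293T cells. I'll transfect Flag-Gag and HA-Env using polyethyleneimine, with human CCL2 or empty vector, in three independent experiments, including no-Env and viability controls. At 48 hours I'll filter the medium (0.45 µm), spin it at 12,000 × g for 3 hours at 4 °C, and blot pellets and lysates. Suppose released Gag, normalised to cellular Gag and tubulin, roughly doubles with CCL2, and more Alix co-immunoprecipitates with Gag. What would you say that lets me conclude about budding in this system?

One consideration is that human CCL2 is being paired with a cattle virus. The bovine protein could behave differently, but the question concerns HEK293T cells, where human CCL2 is matched to the human signalling and budding machinery. A species difference would limit extrapolation to cattle without undermining the result in these cells.

Recovery also deserves a look, since 12,000 × g is gentle for particles of about 100 nm. At several hundred Svedbergs, however, they should travel roughly a few centimetres in three hours, enough for substantial recovery in small tubes. Incomplete pelleting would affect both groups alike unless CCL2 markedly changed particle size or aggregation, which there is little reason to expect.

Extra pelleted Gag could also reflect greater expression or leakage from damaged cells. Normalising to cellular Gag addresses the former, while the viability and no-Env controls address the latter, because foamy virus Gag needs Env for efficient release. Leakage sufficient to double the signal should be conspicuous without Env, and the lysate HA signal can confirm that Env supply is comparable.

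With those controls behaving, the supported conclusion is that human CCL2 expression roughly doubles Env-dependent release of bovine foamy virus Gag particles from HEK293T cells, alongside greater Gag–Alix association, assuming comparable Gag recovery in the immunoprecipitates. This is consistent with enhanced budding through Alix recruitment. Showing that Alix causes the increase would require its depletion or disruption of its binding to Gag.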